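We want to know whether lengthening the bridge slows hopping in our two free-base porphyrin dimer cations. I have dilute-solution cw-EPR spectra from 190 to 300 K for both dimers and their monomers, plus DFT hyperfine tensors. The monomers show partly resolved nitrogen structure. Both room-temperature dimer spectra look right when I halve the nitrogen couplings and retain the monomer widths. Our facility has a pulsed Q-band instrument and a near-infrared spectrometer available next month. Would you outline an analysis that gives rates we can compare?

Use the Q-band time to measure the proton couplings hidden in your line widths. Hopping narrows their contribution by up to √2, while finite exchange adds broadening of about 1/T₂ = Δω²/(8k), where Δω is the angular frequency difference between sites. These can cancel, so your room-temperature matches establish neither fast exchange nor negligible protons. A nitrogen-only model may fit poorly or inflate the rates.

Follow these steps for each dimer.

1. Compare monomer and dimer near-infrared bands. EPR narrowing cannot distinguish hopping from coherent delocalization, where this analysis does not apply.
2. Make sure the monomer includes the bridge, and fit its resolved couplings.
3. Record frozen-solution ¹H Mims ENDOR of monomer and dimer at about 80 K. Matching spectra support transferring the monomer's couplings.
4. Simulate the ENDOR from your DFT tensors, which may put too much spin on the bridge. If they disagree, fit the fraction of spin on the core, keeping the DFT pattern within each fragment and recalculating tensors with distributed point dipoles. Those tensors are traceless, so add contact terms, for example rescaled DFT values.
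5. Put the largest isotropic proton couplings into the two-site exchange model with the nitrogens. Start with a handful and check whether adding more changes the result. Each nucleus couples only while the spin is on its site.
6. Refit the monomer's residual width at every temperature using this same model with negligible exchange. This step is essential, because the apparent width would count the protons twice.
7. Fix those widths and fit only k to the dimer. Take the uncertainty from the rates that raise the root-mean-square deviation by 5%.
8. Measure a fully delocalized dimer of similar size as a tumbling control, and omit temperatures where it broadens from your Eyring analysis.

This approach has had little testing, and the cancellation and direction of bias are inferred from theory. Fit both dimers with and without protons to see how much the choice affects your comparison.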